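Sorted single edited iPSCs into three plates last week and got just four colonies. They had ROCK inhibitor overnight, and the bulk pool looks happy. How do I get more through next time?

With a healthy pool, the likeliest problem is the stress of sorting and growing alone.

1. Use CloneR2 or CEPT instead of ROCK inhibitor alone, starting an hour before harvest. Leave it on for about three days, and top up rather than replace the first feed.
2. Sort gently, with a 100 µm or larger nozzle, low pressure and a viability dye. Use Accutase on cultures around 60% confluent, and finish within 30 minutes.
3. Plate on laminin-521 in 100 µl of warm StemFlex or mTeSR Plus, checking first that droplets hit the well centres.

Include a plate of unedited cells, since good growth there would implicate the edit. As a backup, seed 500 to 1,000 cells in a 10 cm dish, pick isolated colonies and sequence to check for mixtures.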